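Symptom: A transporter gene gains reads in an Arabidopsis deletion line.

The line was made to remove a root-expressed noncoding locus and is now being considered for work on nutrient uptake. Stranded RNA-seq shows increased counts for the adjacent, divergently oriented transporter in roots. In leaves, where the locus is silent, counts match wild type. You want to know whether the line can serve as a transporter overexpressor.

The gain appears only where the deleted locus is normally transcribed. That fits local regulation, but it also fits a surviving root promoter whose transcript has lost its terminator. An unannotated antisense RNA would be heading straight toward the divergent transporter.

Diagnosis: Above all, view root coverage from uniquely mapped reads on each strand in both lines, spanning both flanking genes with weak signal visible. Identify wild-type RNAs that start outside the missing segment and stop within it. Look for mutant coverage bridging the junction and the transporter.

Test genotype differences in stranded counts from that promoter to the near breakpoint and from the far breakpoint to the transporter. Express the bridge and the transporter's gain as reads per kilobase per million mapped reads to see whether they are comparable. Check the connection by de novo assembly, then strand-specific RT-PCR.

Action: If they connect, describe the increase as a property of this allele. Measure protein before using the line, because extended RNA may not be translated. Too little evidence exists to predict this outcome without looking.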